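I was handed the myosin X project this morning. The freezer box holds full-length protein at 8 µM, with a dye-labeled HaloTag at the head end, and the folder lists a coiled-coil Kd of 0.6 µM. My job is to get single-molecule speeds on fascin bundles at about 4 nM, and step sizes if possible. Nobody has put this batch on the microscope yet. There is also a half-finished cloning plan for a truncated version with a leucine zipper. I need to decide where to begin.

The usual approach would be to calculate dimerization at 4 nM and choose a construct accordingly, but that assumes the sample reaches equilibrium before I look at it. With M = (Kd/4)(√(1 + 8C/Kd) − 1) for monomer and C for total chains, the paired fraction 1 − M/C is about 1%. In my stock, however, it is about 80%, and that is where a fresh dilution starts.

It then relaxes as f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t). I don't know k_off. I could multiply Kd by a generic on-rate, but the answer might be wrong by orders of magnitude. Nor does autoinhibition settle anything, since a small active population will give me enough tracks. So I will begin with the native protein, without cargo.

The tag is monomeric and clear of the tail, so it can stay. I will keep the stock at 8 µM until the bundles are down and in focus. Then I will dilute to 4 nM and flow it straight in, returning to the stock for each new slide.

At 30 °C with 50 mM KCl and 1 mM ATP, runs should last roughly three seconds, so I will take a few minutes of video at 10 frames per second. For steps, I will lower ATP to about 2 µM.

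I should remember that persistence of the dimers is an inference, and that this fails if they separate faster than I can load. I will follow runs per actin length per minute across unbleached fields as the dilution ages, and also try a tube diluted an hour beforehand. A lower count from that tube would favor carryover.

The cloning can wait. If I do need it, I will retain the entire antiparallel coiled-coil, put about twenty flexible residues before the zipper, and check speed and steps against full-length protein on both bundles and single filaments.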